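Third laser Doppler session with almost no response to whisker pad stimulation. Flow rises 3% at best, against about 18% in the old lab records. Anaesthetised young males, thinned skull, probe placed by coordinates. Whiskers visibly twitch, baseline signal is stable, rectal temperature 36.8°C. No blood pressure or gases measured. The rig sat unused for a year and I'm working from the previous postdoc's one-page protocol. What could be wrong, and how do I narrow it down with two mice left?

My best bet is anaesthetic depth or poor ventilation, followed by probe placement.

- Before using a mouse, check the probe in its motility standard, confirm stimulator output and get the vaporiser checked.
- In the first mouse, use the lightest adequate anaesthesia, around 1% if isoflurane, and monitor breathing and oxygen saturation. If you premedicate with chlorprothixene, test without it. It can suppress arteriole dilation, though results vary and may not apply to whisker responses.
- Stimulate for 20 s and try several contralateral sites 0.5 mm apart, avoiding large vessels and keeping the skull moist and translucent.
- Give 5% CO2 briefly. A clear rise points to placement or stimulation, while none suggests poor physiology, surgical damage or the probe.

Save the second mouse for confirming the fix, ideally with blood pressure and gases. Ask the postdoc exactly which anaesthetic regimen gave 18%, since that is your fallback.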